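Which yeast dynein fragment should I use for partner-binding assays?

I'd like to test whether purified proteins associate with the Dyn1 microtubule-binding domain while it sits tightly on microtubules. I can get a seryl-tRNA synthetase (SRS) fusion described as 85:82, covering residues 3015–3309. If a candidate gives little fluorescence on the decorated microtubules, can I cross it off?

Not with that fusion. Whatever the description says, 3015–3309 has the weak 89:82 stalk register. The 85:82 boundaries are 3019–3309.

Make the graft instead: put Dyn1 3097–3220 directly between 23 residues of SRS's outgoing helix and 29 of its return helix, leaving the globular body in place. It binds microtubules around nine times more tightly than the construct you were offered, and it recruits more She1 even when occupancy is equal.

That advantage isn't established for other partners. To check yours, hold its concentration fixed, titrate both fusions, and compare recruitment at equal microtubule-bound fusion. Use taxol-stabilized microtubules that the candidate can't bind alone. If it depends on tubulin's tails, remove them with fresh subtilisin (1–2 mg/ml, 60–75 minutes, 37 °C).

Should you need the native stalk, use 3019–3309 with a K3077C/A3250C disulfide, because the boundary change alone gets you only partway. Omit DTT and beta-mercaptoethanol for that construct. Otherwise, screen on the graft and keep 3015–3309 as your weak-binding comparison.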